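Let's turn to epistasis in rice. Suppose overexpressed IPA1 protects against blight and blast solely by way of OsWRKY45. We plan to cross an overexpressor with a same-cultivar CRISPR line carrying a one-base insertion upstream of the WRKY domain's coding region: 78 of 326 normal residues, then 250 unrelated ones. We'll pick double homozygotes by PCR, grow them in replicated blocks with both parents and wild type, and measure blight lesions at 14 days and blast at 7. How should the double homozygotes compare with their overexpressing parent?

I'll picture a leaf cell in the double homozygote. Before inoculation, it already has abundant IPA1, which can drive transcription of OsWRKY45. When the bacterium or fungus arrives, that transcription may rise further. But each ribosome reads 78 correct codons, enters the wrong frame and adds 250 unrelated residues. The product is almost normal in length, yet it has no WRKY domain or zinc finger, and it lacks the normal C-terminal region. It cannot recognise W-boxes, and that remains true throughout the 7 or 14 days of lesion growth.

Could the cell still make some working OsWRKY45? It would need to restart translation downstream of the insertion in the original frame, or splice around the insertion while retaining the DNA-binding domain. Such escapes occur with some edits, but here they would have to supply enough active protein to carry much of the protection. Ribosomes starting normally run on far past any useful restart site, and nothing given suggests a rescuing splice form. I think substantial residual activity is unlikely.

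I also wonder whether the long foreign tail could sicken the cell or interfere with other defence proteins. It is more likely to be inert or degraded, and the CRISPR parent makes the same product in the same cultivar, so it gives me the appropriate baseline.

I expect the double homozygotes to lose the overexpressor's protection against both diseases, with longer blight lesions at 14 days and more or larger blast lesions at 7. They should resemble the OsWRKY45 mutant parent, which may be as susceptible as wild type or somewhat more so, depending on the gene's contribution to basal defence. The telling comparison is that extra IPA1 reduces disease when OsWRKY45 is intact and gives no benefit in the mutant background.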